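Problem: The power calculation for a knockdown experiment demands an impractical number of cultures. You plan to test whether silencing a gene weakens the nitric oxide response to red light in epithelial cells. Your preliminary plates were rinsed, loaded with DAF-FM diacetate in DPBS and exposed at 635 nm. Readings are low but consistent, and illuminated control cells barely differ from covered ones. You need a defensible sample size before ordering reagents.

Likely cause: The effect size came from cells with no respiratory substrate. Without fuel, the baseline can fall by more than half and the light response can vanish, leaving nothing for a knockdown to weaken. Extra replicates will not fix that.

Remedy: Retest with pyruvate before raising the dose.

1. Repeat the exposure at 37°C with 5 µM dye in DPBS, both with and without 8 mM sodium pyruvate. Include same-plate shams for each.
2. Test any other intended fuel separately. Succinate can make light lower the signal, reversing your hypothesis.
3. Track raw fluorescence and 100 × (exposed − sham)/sham over several hours, then fix a primary time point. Verify specificity with an NO scavenger and lit, cell-free dye.
4. Recalculate power using the effect and between-culture variation from the buffer you will actually use. If light adds about 15%, a knockdown that halves the response leaves only 7 or 8 percentage points to detect.

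This fuel dependence has a narrow evidence base of one retinal line, one wavelength and one dye, so budget from your own retest.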